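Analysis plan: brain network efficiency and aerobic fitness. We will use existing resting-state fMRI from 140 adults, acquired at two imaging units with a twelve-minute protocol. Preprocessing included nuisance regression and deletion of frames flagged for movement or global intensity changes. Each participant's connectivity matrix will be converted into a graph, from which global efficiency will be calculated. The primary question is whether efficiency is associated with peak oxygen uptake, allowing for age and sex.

The usual first step would be to confirm that edge strengths are unrelated to mean framewise displacement, then build the graphs. That is insufficient, because heavily censored participants can show unremarkable motion in their remaining frames while contributing noisy or biased edges, which efficiency inherits.

We will therefore screen edges against censored-frame count and retained proportion as well as retained-frame mean displacement. The first two are interchangeable under our fixed protocol. Separately for each unit, we will compute across-participant correlations between each measure and all edges, and derive a null by permuting the measure. Acceptance requires the two densities to overlap by more than 95% for every measure.

Any failure will trigger a review of denoising and individual scans. Corrupted or irreparably misregistered images will be excluded, as will participants beyond Q1 − 3 × IQR for retention or Q3 + 3 × IQR for motion, where IQR is the interquartile range. All screens will then be rerun.

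Decisions will be locked before fitness data are linked, and initial and final overlaps reported. Acceptance will not establish that the fitness association is free of bias.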